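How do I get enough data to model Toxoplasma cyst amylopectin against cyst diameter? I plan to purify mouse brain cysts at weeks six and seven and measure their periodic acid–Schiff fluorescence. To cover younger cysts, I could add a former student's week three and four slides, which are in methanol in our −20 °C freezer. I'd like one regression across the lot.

Collect all the ages afresh, fixing for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline and storing in the buffer at 4 °C. Cysts fixed and stored in cold methanol give less fluorescence than cysts handled this way. If only your young cysts come from methanol, preservation gets tangled with age and could distort the slope against diameter. A series kept entirely in methanol still shows the overall trend over infection, so the inherited slides have their uses. Plot them separately, and fit your regression to the new, uniformly preserved set.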